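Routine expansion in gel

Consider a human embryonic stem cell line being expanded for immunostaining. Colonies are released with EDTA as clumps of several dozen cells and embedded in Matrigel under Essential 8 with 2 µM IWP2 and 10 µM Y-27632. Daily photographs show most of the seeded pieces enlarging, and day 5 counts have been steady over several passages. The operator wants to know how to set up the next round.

Continue with the same medium and passage every 4–6 days, maintaining IWP2 throughout. Y-27632 falls short when sparse single cells are embedded in albumin-free Essential 8, and pairing it with 1% serum albumin can then give survival resembling that with 10% CloneR. These cultures start as clumps, whose cells keep their neighbours, and they are growing reliably. Nothing calls for an extra supplement. Should single-cell cloning become necessary, compare colony formation with and without albumin first, because its benefit is not consistent across laboratories.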